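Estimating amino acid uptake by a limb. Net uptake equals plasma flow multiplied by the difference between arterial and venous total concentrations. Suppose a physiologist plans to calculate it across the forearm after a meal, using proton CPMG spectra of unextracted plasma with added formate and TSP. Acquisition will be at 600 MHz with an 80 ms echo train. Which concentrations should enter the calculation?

Peaks weakened by plasma protein are also broadened, more plausibly through rapid binding and release than through viscosity alone. Raw concentrations can be low by half, distorting uptake.

For each resolved peak, subtract the matched, well-shimmed, protein-free linewidth and the shim offset (sample minus standard formate width), using full widths at half maximum in Hz. Multiply the formate-referenced concentration by (0.567 × remaining width + 0.9984). Totals are then good to about 10%, so small arteriovenous differences warrant caution. Correct the arterial and venous samples independently before calculating uptake.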